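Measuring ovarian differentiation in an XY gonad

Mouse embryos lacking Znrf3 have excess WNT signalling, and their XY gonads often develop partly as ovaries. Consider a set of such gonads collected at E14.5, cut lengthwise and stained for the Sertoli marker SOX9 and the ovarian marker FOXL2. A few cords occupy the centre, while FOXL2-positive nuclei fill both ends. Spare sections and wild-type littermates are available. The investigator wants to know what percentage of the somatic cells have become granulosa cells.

FOXL2 without SOX9 does not establish granulosa identity. In these mutants, supporting-like cells (SLCs), a Pax8-expressing population normally found near the rete, become abundant and express ovarian genes, including Foxl2. They appear to reach the poles, so excluding the rete and interstitium still leaves an overcount. Its size in sections is unknown.

Stain the spare sections for FOXL2, SOX9 and PAX8, with NR5A1 to outline the somatic tissue. Set the PAX8 threshold from negative-control background, because the SLCs richest in Foxl2 are poorest in Pax8. Mesonephric tubules serve only to show that the stain worked.

Score each pole, the centre and the mesonephric border separately. Cells with FOXL2 but neither SOX9 nor PAX8 are candidate granulosa cells, and FOXL2/PAX8 cells are possible SLCs. Report 100 × candidates / gonadal somatic cells beside the percentage for all FOXL2-positive, SOX9-negative cells. The gap indicates ambiguity, and the truth may lie outside it.

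This scheme is unvalidated, and no known marker cleanly separates the two types. The count therefore remains provisional until single-cell RNA sequencing of individual gonads, clustered with matched XX and XY controls, confirms it.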